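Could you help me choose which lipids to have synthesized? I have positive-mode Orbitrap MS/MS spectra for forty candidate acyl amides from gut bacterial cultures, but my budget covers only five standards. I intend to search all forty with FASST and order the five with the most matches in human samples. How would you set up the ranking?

Your match counts will come from the search tool's own scores, and with spectra like yours, most hits fail a 0.7 cosine cutoff on raw data. The loss may differ among candidates, which could change your top five.

Get every pair's raw cosine from the GNPS spectrum resolver, using its universal spectrum identifiers and your search settings. Set unretrievable pairs aside in a separate count. Keep scores above 0.7, then select the human samples and rank. Report both sets of counts, note which candidates move, and order from the filtered ranking.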